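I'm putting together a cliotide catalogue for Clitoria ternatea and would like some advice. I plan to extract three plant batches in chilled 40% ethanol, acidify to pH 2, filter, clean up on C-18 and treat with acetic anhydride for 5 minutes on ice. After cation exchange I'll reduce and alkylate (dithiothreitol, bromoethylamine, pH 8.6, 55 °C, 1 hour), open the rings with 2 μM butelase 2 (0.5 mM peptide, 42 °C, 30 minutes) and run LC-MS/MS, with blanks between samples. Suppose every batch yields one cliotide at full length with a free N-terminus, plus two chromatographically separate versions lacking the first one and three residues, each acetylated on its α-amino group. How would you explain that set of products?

Let's follow the order of the steps, because the acetyl group acts as a timestamp. A cyclic peptide has no α-amino group to label, whereas a linear one does.

Could we have made the short forms with warm alkylation or butelase 2? Those steps come after acetic anhydride has hydrolysed and been cleared by cation exchange, so any new N-termini would be free. Ours are acetylated. Fragmentation in the ion source fails too, since those fragments would co-elute with their parent.

That leaves cleavage before labelling. Chilled ethanol and acid suppress plant proteases, and brief exposure to pH 2 hardly hydrolyses a knotted ring. We would need it opened and then trimmed at two particular positions in every batch, which is unlikely.

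So we read the full-length product as the cyclic cliotide, protected from α-acetylation and then opened by butelase 2 at its Asn or Asp junction. A full-length linear form would have been acetylated like the others. The two shorter products are most likely linear variants already present in the plant, arising from alternative N-terminal processing or trimming of uncyclised peptide. We should catalogue one cyclic cliotide and two truncated acyclic forms, attributing the acetyl groups to our reagent unless an untreated aliquot shows them too.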